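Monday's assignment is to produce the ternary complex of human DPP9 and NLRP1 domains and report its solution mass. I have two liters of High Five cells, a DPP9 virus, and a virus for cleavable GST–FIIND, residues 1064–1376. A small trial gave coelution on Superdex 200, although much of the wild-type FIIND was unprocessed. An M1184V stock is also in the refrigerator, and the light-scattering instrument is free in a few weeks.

M1184V is worth using because it stays monomeric, but better processing will not deliver the missing subunit. Cut FIIND holds together until about 70 °C, so almost no UPA becomes available to enter DPP9's active site. The change that matters is expressing UPA separately.

Nor does the coelution reassure me. FIIND alone binds with a Kd of 2–4 µM and exchanges fast. At 0.5 µM free FIIND, occupancy is about 0.5/(3 + 0.5), or one site in seven. I would end up weighing DPP9.

I will make a virus with SUMO immediately ahead of UPA residue 1213, letting endogenous proteases reveal the native terminus. One liter gets all three viruses. The other gets no SUMO–UPA, which is my own check on a requirement that labs have not found uniformly.

Both go through glutathione capture, tag cleavage and sizing, omitting oligomers, then SEC–MALS at 0.8 mg/ml. I will fit each half of any doublet independently. A UPA-dependent front peak of 250–265 kDa would support one FIIND and one UPA per dimer.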